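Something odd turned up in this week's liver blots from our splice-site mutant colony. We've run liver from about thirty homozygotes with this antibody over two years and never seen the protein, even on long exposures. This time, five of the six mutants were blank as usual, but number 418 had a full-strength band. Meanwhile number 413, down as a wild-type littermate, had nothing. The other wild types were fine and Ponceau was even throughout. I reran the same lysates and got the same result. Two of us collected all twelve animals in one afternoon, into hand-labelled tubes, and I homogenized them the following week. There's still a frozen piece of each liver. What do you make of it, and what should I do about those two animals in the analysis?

Samples 413 and 418 were almost certainly swapped. One mutant gaining a full-strength band while one wild type loses it in the same collection is just what an exchange produces, and leaky splicing wouldn't explain the blank wild type. Your rerun only excludes a loading mix-up.

The likeliest point is tube labelling at collection or homogenization, followed by misread animal IDs or an error in the original genotyping records. I'd settle it this way:

1. Genotype both frozen livers, with known wild-type, heterozygous and mutant controls and a water blank. Include the other ten, since swaps within a genotype wouldn't show on your blot.
2. Make fresh lysates from those same two pieces and blot them beside the old ones.
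3. Re-genotype any retained ear or tail clips, and check the cage cards and dissection order.

If the frozen pieces match the records and the new blots behave, the original pieces or lysates were swapped. Use the fresh lysates and keep both animals.

If liver 418 types as wild type and 413 as mutant, the error occurred at collection or earlier. Clips that match the records point to a collection mix-up, whereas reversed clips point to the original genotyping or its recording. In that case, check any related breeders too.

In the unlikely event that the same piece of 418 is homozygous mutant and still gives a strong band, sequence the site and run RT-PCR across the junction.

Hold both animals out of the analysis for now, because relabelling them from the blot alone would be circular. If DNA confirms the swap, include them under their verified genotypes, document the correction, and check that your conclusions hold without them. If identity remains uncertain, particularly if they differed in sex or treatment, exclude both and say why. Flag their other tissues as well.

Next time, take a tail tip at dissection and freeze it with each liver, using preprinted labels and handling one animal at a time.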